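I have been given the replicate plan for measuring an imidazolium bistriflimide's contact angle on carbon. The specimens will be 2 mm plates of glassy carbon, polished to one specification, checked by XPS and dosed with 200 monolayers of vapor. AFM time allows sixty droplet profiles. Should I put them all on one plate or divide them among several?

Differences in finish would be the obvious worry, but the polishing is standardized.

What catches my eye is a surface certified before wetting and trusted afterwards. Liquid can undermine a poorly anchored layer, and at this dose it opens 20 nm of evaporated carbon on ITO. Every replicate then risks reporting partly on the oxide.

That requires a coating with a different material underneath. These plates are carbon throughout, so there is no film to lift and no foreign support to uncover. Ordinary replication will do. I will use four plates, dosed in separate runs, and profile fifteen droplets on each. I will average within plates and report the mean and spread of those four values as the angle on glassy carbon.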